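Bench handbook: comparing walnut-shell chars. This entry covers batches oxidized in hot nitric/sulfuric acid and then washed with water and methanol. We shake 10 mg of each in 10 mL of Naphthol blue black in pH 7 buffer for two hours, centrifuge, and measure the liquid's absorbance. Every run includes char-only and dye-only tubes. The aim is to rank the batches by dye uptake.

Complete these steps for every batch, and repeat them if the dye or pH changes.

1. Inspect the centrifuged char-only tube. Brown liquid warns of soluble fragments, which washing may not eliminate.
2. Scan all three liquids, subtract the char-only spectrum from the test spectrum, and overlay the dye-only control. This is the deciding check, because fragments apparently bind dye and can red-shift its band about 35 nm. Subtraction cannot undo that, so a fixed-wavelength reading would probably exaggerate uptake.
3. Add known dye concentrations to solid-free char-only liquid and compare the blank-corrected spectra with buffer standards. With no solid present, a difference indicates interference. This check is reasoned from the likely mechanism and is not yet established.
4. Calculate 100 × (C0 − Cf)/C0 only if position, shape and response agree within replicate scatter, since only then does the calibration apply. C0 is the control concentration and Cf is the residual concentration.
5. Otherwise, report the leaching and shift, and leave the batch unranked. Do not read at the new peak, because bound and free dye may absorb differently. A number requires a separately validated method, such as chromatography with spike recovery.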